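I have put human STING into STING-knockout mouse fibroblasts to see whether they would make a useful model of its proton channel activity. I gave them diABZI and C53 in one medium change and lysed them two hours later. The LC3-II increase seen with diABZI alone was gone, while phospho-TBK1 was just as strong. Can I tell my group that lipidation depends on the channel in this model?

Not yet. Given alongside agonist, C53 can strand STING in pre-Golgi puncta that still activate TBK1, so failed transport could produce your blot. Reports differ between labs, so check this in your fibroblasts.

Stain STING, GM130 and LC3 every 30 minutes for two hours after diABZI alone. Find when the Golgi's share of STING peaks, before LC3 puncta appear. Repeat your experiment, adding C53 at that moment and lysing two hours after stimulation. If confocal imaging shows STING entering and leaving the Golgi, lost lipidation then supports channel dependence.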